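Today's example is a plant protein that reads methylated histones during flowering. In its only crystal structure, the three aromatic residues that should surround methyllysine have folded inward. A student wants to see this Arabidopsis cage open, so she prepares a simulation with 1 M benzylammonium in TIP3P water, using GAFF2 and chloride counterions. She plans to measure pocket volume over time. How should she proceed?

She should first ask whether her probes will mix. You might expect cations to avoid each other, but at this concentration the Debye length is only about 3 Å. Charged rings can still stack, leaving fewer free to visit the cage.

So she runs a pilot and examines cluster sizes and the radial distribution function between ring centres. Lasting stacks and a strong peak at 3.5–6 Å call for an uncharged dummy atom held in the middle of each ring. Dummy pairs feel U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 12 Å and ε = 0.0001 kcal/mol. Work it out and you get about 53 kcal/mol at 4 Å, but just 0.4 at 6 Å. She must zero the dummy's Lennard-Jones terms with every other atom type, or it will also repel water and the cage.

She measures volumes only after the peak has vanished and the curve levels off near one.

Remember that the evidence is narrow, resting on protonated isoindoline in one force field. For benzylammonium, these are starting values, and her pilot decides whether she needs them.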